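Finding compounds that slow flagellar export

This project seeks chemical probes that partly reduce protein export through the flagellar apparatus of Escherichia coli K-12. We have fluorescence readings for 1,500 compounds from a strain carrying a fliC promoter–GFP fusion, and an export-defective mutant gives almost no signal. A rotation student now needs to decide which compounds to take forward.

1. Calibrate before discarding anything. Export controls this promoter indirectly, by removing the anti-sigma factor FlgM. In Yersinia, comparable feedback seems to need about 70% inhibition, so halving secretion can leave a reporter unchanged. That estimate is thinly supported and may not transfer. Plot GFP against exported protein on gels at several levels of inhibition, because the mutant tests only complete loss.

2. Unless GFP tracks partial inhibition, measure export for all 1,500 compounds. Dot-blot cell-free supernatants for an exported substrate such as FlgM, after checking that assay against gels. A more generous GFP cutoff cannot retrieve compounds that never changed GFP.

3. Calculate inhibition as 1 − (S_compound − S_mutant)/(S_vehicle − S_mutant), where S is the blot signal adjusted for cell density. Derive the cutoff from replicate noise, aiming to catch about 30% inhibition.

4. Keep repeatable hits even when fluorescence is normal, since these may be the partial inhibitors you want. Rule out toxicity and assay interference, and confirm on gels.

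5. Consult GFP afterward to flag hits that may also affect expression.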